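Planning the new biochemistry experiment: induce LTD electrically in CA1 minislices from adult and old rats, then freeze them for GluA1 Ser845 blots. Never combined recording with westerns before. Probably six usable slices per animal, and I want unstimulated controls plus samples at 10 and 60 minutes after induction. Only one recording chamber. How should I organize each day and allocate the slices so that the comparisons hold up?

Plan the day around starting the trains about five to seven hours after dissection. LTD at 1 Hz can take hours to develop fully, and longer in old slices, so earlier trains can exaggerate an age difference even at matched times.

I'd run one rat per day, alternate ages, and use four slices for the core comparison: LTD at 10 minutes, LTD at 60 minutes and a duration-matched control for each. Keep the other two as replacements.

Cut the CA1 minislices at dissection and hold them at 28 to 30 °C. With 10 minutes to settle, a 20-minute baseline and 900 pulses at 1 Hz, the short runs take 55 minutes and the long ones 105. That is about six hours with changeovers. Start the short LTD run at five hours and the long one straight after, with one control before them and one after.

- Swap the controls' order across rats, using the same orders for both ages, and balance dorsoventral position across conditions.

- Give controls the same chamber time, electrodes and test pulses, omitting only the train. A spare frozen straight from the holding chamber shows what handling does.

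- Time collection from the end of the train. Freeze within seconds in prelabeled tubes on dry ice or in liquid nitrogen, and store at minus 80 °C.

- Lyse each slice in roughly 40 to 50 µL of hot 1% SDS buffer with protease and phosphatase inhibitors. Aim for 5 to 10 µg per lane, after checking the linear range.

- Run each rat's samples together, with both ages on every gel. Normalize phospho-Ser845 to total GluA1, then to the matched control, and also compare control levels between ages.

Count animals as your n, starting with about six to eight per age, and test the age-by-treatment interaction. Exclude slices on preset baseline criteria, never for showing little LTD.

Pilot this on adults first, because unstimulated synapses can dilute the signal. Keep minislices small and stimulate broadly. Include a positive control of 20 µM NMDA for three minutes, which should reduce Ser845 phosphorylation. If only that works, chemical LTD is a good fallback and runs in parallel, although it tests a different induction route. If protein is limiting, pool within animal and condition, and study one time point per rat.

The window may differ in your preparation, so check that LTD has plateaued at both ages and control phosphorylation is steady. Late induction could mask a real deficit, so broader aging claims also need a separate series at three to five hours.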